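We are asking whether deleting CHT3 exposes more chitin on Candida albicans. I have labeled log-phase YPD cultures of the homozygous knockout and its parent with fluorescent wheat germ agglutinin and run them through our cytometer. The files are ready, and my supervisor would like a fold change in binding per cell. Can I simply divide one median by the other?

That ratio would probably overstate binding per cell, because broth-grown knockout cells remain joined and each cluster is one event. Strict gating could select atypical cells.

Repeat under conditions that favor separation. Give both strains 24 hours on Winge agar at 30°C, followed by a 14-hour restreak under identical conditions, then collect straight into PBS and stain. Look at the suspensions first, as this remedy rests on limited observation. A real broth difference may not carry over to plates, so assess that separately by imaging individual broth-grown cells.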